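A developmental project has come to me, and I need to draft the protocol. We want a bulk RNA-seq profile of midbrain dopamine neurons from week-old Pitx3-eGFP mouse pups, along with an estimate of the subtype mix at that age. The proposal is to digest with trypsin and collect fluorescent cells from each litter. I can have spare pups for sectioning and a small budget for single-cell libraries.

Before pooling anything, I must find out how many sorted cells express Th. In adult heterozygotes processed with papain, cells with little Dat (Slc6a3) can outnumber all other sequenced cells, though tissue estimates put them around a tenth. About half of those sorted Dat-low cells lack dopamine markers. How far this extends to pups or trypsin isn't established, so I'll look for it without using the adult fractions to adjust anything.

My target is every Th-positive subtype, whatever its Dat level. I'll put a sorted aliquot and littermate sections through identical staining for Th and Slc6a3 mRNA. My denominator will be all cells with GFP protein, including those with neither transcript.

If hardly any sorted cells lack Th, I can pool and quote the purity. If many do, I'll first try crossing in a Dat-Cre-driven red reporter and collecting double-positive cells.

Is that sure to work? No. The combined sort isn't established, so I'd have to stain its output too. Even a clean result would narrow my target to Dat-high neurons. To retain Th-positive, Dat-low subtypes, I'd sequence single cells, assign clusters with Slc6a3, Nxph4, Gad2 and Th, and merge only those expressing Th. That route is usable, though not demonstrably better, and it won't restore the original proportions.

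The subtype mix therefore has to come from week-old tissue. I can run in situ sequencing for subtype markers on 10 μm sections at four coronal midbrain levels, reporting how many cells I drop or cannot assign.

The paired stains will help here as well. A far higher Dat-low share after sorting would point to isolation, though I couldn't tell fragility from dissection, gating or lost transcripts. If the shares match, a disagreement between sequencing methods would suggest assay differences, and I'd favour my direct counts.

I'll order the probes, reserve littermates and hold the bulk libraries until the aliquot is scored.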